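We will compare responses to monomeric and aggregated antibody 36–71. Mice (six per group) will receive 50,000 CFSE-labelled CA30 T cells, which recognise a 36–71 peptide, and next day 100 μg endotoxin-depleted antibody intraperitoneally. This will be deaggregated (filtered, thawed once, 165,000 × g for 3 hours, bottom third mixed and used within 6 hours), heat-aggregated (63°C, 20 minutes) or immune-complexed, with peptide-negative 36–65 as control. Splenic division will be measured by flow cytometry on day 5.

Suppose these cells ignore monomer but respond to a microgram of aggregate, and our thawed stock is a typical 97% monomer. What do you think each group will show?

An aggregate in the thawed stock, if small enough to pass the filter, spends three hours sedimenting faster than the monomer around it. Monomer travels roughly a centimetre, oligomers travel further, and large species pellet. Mixing the bottom third therefore collects the oligomers and may resuspend the pellet. Stable aggregates are unlikely to dissociate during the six-hour wait, so they reach the mouse, where antigen-presenting cells take them up and display their peptide.

The margin is already inadequate. If the non-monomer is aggregate, 100 μg of stock contains about 3 μg, three times the stimulatory dose. More than two thirds must be removed, yet the chosen fraction probably retains or enriches it. Even leaving the pellet undisturbed would not exclude soluble oligomers.

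On day 5, the heat-aggregated and immune-complexed groups should show strong CFSE dilution, while the 36–65 group remains essentially undivided. The deaggregated group will probably divide too, perhaps less extensively, falsely suggesting that monomer is stimulatory. The remedy is to withdraw the upper third without mixing, remeasure its protein concentration, and confirm by size-exclusion chromatography that aggregate is well below 1%, ideally around 0.1% or less. That preparation should resemble the negative control.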